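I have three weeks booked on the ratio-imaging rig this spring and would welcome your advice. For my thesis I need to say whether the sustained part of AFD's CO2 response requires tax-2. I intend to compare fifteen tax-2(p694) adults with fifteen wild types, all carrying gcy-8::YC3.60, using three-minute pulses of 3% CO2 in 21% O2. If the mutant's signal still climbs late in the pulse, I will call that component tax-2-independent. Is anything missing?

Add the null, tax-2(ot25), and start crossing in your sensor now. The late rise grows in p694 but disappears from null recordings, so your plan could give the opposite conclusion. The promoter allele probably retains some function in AFD.

Expect dim nulls, because gcy-8 expression depends on tax-2. Keep and genotype faint progeny. Longer exposures are workable, though not proven to recover a small rise.

Keep your pulses and group size, spreading the recordings over several days with wild type at each mutant's settings. In the same sessions, include wild type dimmed to the null's signal at the same exposure.

Score (Rf − R0)/R0 from YFP/CFP separately for each phase. For the rise, R0 covers the last 30 seconds before onset and Rf the pulse's last 30. For the dip, compare 30–10 seconds before onset with 10–30 after. For the spike, compare 16–8 seconds before removal with 8–16 after.

If dimmed wild type loses the rise, try a brighter, tax-2-independent reporter first. Otherwise, report the null's loss as biological, and test AFD-specific rescue before attributing it to tax-2 in that cell.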